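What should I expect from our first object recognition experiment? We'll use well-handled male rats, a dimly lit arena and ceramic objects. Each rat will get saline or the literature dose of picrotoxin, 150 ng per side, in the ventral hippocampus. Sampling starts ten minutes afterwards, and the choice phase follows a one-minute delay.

Both learning and testing fall while a drug is acting, at a dose judged acceptable in other people's animals. Any unwanted effect then enters the score along with the intended one. Here, a rat too unsettled to inspect the ceramics could look as though it had forgotten them.

So you may well see weaker novelty preference, but it could exaggerate any memory failure. This "subconvulsive" dose can give most rats wet dog shakes, and a few full seizures, even without aversive stress. Signs emerge within 5–30 minutes, right across your session. Sample exploration can also fall, possibly through hyperactivity. Nor does the brief delay guarantee normal performance, because dorsal hippocampal inactivation can impair recognition at one minute.

Findings differ between laboratories, so get your real forecast from a pilot. Film from infusion onwards, scoring shakes, facial twitching, wild running, clonic movements and loss of posture. Compare sampling time and line crossings with saline. If signs appear, reduce the dose and look again, since even 100 ng can produce both the shakes and the poor sampling.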